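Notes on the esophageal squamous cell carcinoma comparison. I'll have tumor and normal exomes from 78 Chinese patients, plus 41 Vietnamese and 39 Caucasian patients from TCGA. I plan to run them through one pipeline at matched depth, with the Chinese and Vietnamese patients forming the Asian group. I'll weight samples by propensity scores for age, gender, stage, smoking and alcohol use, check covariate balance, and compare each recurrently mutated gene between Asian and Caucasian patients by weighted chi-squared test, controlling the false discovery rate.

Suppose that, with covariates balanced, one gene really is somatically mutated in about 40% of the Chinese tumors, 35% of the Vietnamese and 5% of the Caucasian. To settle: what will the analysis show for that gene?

The gene should show up as more frequently mutated in Asian patients, at about 38% versus 5%, and will probably remain significant after false discovery correction.

The expected counts are roughly 31 of 78 Chinese and 14 of 41 Vietnamese tumors, giving about 45 of 119, against 2 of 39 Caucasian tumors. An unweighted chi-squared test gives roughly 15, with p near 0.0001. Weighting costs some precision. If it cut the effective sample size by a third, p would be roughly 0.001 to 0.002, still normally enough across a few dozen recurrently mutated genes.

Could combining Chinese and Vietnamese patients distort this? It would if their frequencies differed so much that the average represented neither. Here they are only five percentage points apart, and both are at least 30 points above the Caucasian frequency. Any mixture gives about 35 to 40%, and each patient's matched normal removes inherited variants from the somatic calls. The pooled result fairly describes both cohorts: the gene is mutated roughly seven to eight times as often as in Caucasian patients.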